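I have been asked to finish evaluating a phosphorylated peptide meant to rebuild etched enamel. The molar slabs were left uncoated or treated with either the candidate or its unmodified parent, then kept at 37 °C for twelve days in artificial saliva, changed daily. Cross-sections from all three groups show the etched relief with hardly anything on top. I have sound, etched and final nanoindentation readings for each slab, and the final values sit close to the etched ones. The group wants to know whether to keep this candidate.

Before I write down a negative, I should ask whether the peptide had a fair chance. A strongly supersaturated calcium phosphate buffer can hide a working template, probably because mineral precipitates by itself and piles up on every surface. I would suspect that if coated and uncoated slabs both carried a jumbled crust, and I would repeat the work in a slower medium for about six days.

These slabs were already in artificial saliva, though, and the controls are nearly bare. No deposit is hiding the peptide's effect. Twelve days with daily changes also allowed ample time for an ordered layer to begin, so I have no reason to change the medium and start again.

I will do the ordinary analysis. For each slab, hardness recovery is (treated − etched)/(sound − etched). I will average the indents within slabs, then compare the candidate with both controls and give confidence intervals. If that confirms what the raw readings suggest, I will report no detectable repair under these conditions and recommend setting the candidate aside.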